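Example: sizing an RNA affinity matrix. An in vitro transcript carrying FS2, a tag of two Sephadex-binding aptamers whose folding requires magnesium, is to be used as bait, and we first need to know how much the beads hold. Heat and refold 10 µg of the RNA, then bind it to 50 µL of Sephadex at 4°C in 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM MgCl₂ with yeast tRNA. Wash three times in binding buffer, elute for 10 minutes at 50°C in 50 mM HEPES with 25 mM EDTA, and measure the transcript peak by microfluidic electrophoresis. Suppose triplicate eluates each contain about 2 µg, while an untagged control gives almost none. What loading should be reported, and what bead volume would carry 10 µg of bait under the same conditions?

FS2 holds the transcript on the dextran beads only while its aptamers are folded, and that fold depends on magnesium. Washing in binding buffer preserves the fold while removing free RNA. EDTA then takes away the magnesium, and warming helps the tag open and release. Electrophoresis separates the transcript from the much smaller tRNA, so the carrier does not contribute to the measurement, and the nearly empty untagged control shows that recovery depends on the tag.

The eluate represents what the beads held only if most of the bound RNA comes off. Could a large share remain? Here, 25 mM EDTA faces at most 1 mM magnesium, and ten minutes at 50°C in low salt is ample time for a magnesium-dependent structure to loosen. Unfolded RNA has little affinity for Sephadex, so any remainder should be too small to affect our sizing.

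We therefore report a loading of about 2 µg per 50 µL of beads, which is 0.04 µg/µL, or 40 µg/mL, under these binding conditions. This corresponds to about 20% of the input.

To carry 10 µg of bait, we need 10 ÷ 0.04, or about 250 µL of beads. Keeping the conditions the same means scaling the whole reaction fivefold, so we offer those beads about 50 µg of refolded transcript in five times the original binding volume.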